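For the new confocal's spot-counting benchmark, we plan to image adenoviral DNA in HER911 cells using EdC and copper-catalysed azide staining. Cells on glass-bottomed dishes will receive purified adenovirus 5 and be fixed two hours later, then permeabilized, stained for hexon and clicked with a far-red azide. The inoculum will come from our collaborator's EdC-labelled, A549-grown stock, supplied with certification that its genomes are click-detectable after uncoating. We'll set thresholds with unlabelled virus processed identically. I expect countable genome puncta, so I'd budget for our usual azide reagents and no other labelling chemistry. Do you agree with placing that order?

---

The first thing I need is an alkyne in the viral DNA. EdC incorporation depends on how the producing cell takes up and metabolizes the nucleoside, so it could vary between lines. Here, though, labelling has already happened in A549 cells, and the stock is certified as click-detectable. HER911 cells only have to receive the virus, so their handling of free EdC should be irrelevant.

What can the cells and virus do to the signal in two hours? HER911 cells supply E1 and support adenovirus replication, but fixation comes well before viral DNA synthesis should begin. The incoming label is covalently built into the genomes, and a purified inoculum should carry too little free nucleoside to light up host DNA. Extensive degradation and reuse of the label over that interval also seem unlikely.

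Access is the next issue, since intact capsids shield their DNA from click staining. Adenovirus 5 normally enters permissive cells and begins exposing genomes at the nucleus within this window, so I expect a useful fraction to be detectable. Some hexon-positive particles will lack a genome signal, which is normal and does not undermine a spot-counting benchmark. Particles gathering near the nucleus could overlap at high input, but that is an ordinary matter of dose that another chemistry would not solve.

Copper toxicity is irrelevant after fixation, and there is no fluorescent protein to damage. Hexon staining precedes the click reaction, and identically processed unlabelled virus will reveal nonspecific azide binding and bleed-through from the hexon channel.

I think countable genome puncta are very likely, and I agree with ordering the usual azide reagents without budgeting for another labelling chemistry.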